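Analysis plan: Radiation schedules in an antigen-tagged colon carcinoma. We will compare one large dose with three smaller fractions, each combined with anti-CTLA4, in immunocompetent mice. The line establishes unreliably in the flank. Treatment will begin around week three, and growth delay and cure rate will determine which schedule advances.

A single anti-CD8 injection at inoculation ensures engraftment of one antigenic pancreatic line, with CD8 recovery around week three. We will adopt it (200 µg intraperitoneally) if an isotype-controlled colon pilot confirms better take, depletion and rebound.

Analyzing only depleted animals could hide efficacy, since transient immune blockade at implantation abolishes this combination's cures in some models. Though unconfirmed for our timing, that risk warrants size-matched undepleted mice on each schedule, with CD103 staining of tumor-specific CD8 cells in both groups' tumors.

We will analyze the groups separately and, if they disagree, advance the schedule favored in undepleted mice.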